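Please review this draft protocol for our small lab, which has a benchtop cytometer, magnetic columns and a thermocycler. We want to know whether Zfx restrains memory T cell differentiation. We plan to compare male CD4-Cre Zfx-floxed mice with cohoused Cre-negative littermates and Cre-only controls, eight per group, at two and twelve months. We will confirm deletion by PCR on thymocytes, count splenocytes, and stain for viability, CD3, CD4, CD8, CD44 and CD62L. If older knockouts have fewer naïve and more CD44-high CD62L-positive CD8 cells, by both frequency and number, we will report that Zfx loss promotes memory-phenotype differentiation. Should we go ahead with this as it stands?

I can set aside several worries from the design. Cre-only mice cover Cre toxicity, cohoused littermates cover background and microbiota, and age-matched groups account for the normal accumulation of memory-phenotype cells. Absolute counts stop a loss of naïve cells from masquerading as a memory gain. CD4-Cre acts at about the double-positive stage, so it reaches CD8 cells, and males have only one Zfx allele to delete.

But deletion is confirmed in the thymus, and the cells being scored are in the spleen up to a year later. In between they must emigrate, survive and divide. A thymocyte PCR can look essentially complete while a small percentage of cells retain the floxed allele. If Zfx loss impairs survival or proliferation, those escapers gain an advantage for months. I recall that Zfx supports stem cell self-renewal and peripheral T cell maintenance, which makes this more likely, though the gap exists even if I misremember.

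If deleted naïve cells dwindle, the remaining cells get more IL-7 and IL-15, and CD8 cells proliferating in that space typically become CD44-high and CD62L-positive. I would then see fewer naïve cells and more memory-phenotype cells, potentially in absolute number too, with the expanded population still carrying Zfx. Neither control group creates that competition, and the staining panel cannot distinguish deleted cells from escapers.

The lab's equipment can distinguish them. I would isolate untouched splenic CD8 cells on the columns, split them by CD44, check purity on the cytometer, and run PCR for floxed and deleted alleles against known DNA mixtures. A largely floxed CD44-high fraction would undercut the proposed claim. A largely deleted one would exclude escape, although those cells could still be responding to lymphopenia.

As it stands, the protocol runs a real risk of crediting Zfx loss with the behaviour of cells that never lost it. I would go ahead only with genotyping of those splenic fractions at both ages, and, if deletion holds, report an accumulation of Zfx-deficient memory-phenotype cells without claiming that Zfx directly restrains differentiation.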